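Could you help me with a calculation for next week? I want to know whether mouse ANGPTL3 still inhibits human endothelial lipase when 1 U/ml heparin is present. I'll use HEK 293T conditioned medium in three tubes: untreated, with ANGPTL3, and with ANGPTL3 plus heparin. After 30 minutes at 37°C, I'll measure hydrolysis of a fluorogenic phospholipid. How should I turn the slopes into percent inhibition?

Dividing everything by the untreated slope could credit ANGPTL3 with a loss it never caused. That heparin dose blocks ANGPTL3 inhibition, yet can itself make your lipase decay faster at 37°C.

Add a fourth tube containing enzyme and heparin alone, warmed for the same 30 minutes. Percent inhibition in heparin is then 100 × [1 − (slope with both / slope with heparin alone)]. Use the untreated tube as the reference for ANGPTL3 alone, and keep harvest heparin in that pair at 0.008 U/ml so that inhibition can show.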